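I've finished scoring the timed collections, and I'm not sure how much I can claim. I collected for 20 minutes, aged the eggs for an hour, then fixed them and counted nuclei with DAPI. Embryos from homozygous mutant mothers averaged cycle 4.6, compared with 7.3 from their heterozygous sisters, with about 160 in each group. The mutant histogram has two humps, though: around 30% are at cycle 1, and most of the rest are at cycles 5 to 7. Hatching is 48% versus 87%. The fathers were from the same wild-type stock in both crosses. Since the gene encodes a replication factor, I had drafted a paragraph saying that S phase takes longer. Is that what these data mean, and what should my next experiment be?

Not yet. DAPI counts don't measure S phase, and the cycle 1 group, probably unfertilized or arrested, accounts for over half the gap. It could come from the stock's background, since inbred parents can carry recessive defects that heterozygous sisters mask. Without it, mutants average about 6.1, which could reflect slower cycles, a late start or later arrest.

1. First, repeat hatching and staging with unmutagenized parental mothers alongside. If their eggs also stall at cycle 1, compare all three genotypes with and without that class, and report both. If the controls then agree and mutants lag both, that supports a mutant effect. Attributing the arrest itself needs outcrossing or rescue.
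2. Check the cycle 1 eggs for sperm entry, using don juan-GFP fathers, and inspect their pronuclei and polar bodies.
3. Then image about ten embryos per genotype live with histone-RFP, timing interphase and mitosis in cycles 10 to 13. Longer interphases would support your idea, and GFP-PCNA would test S phase more directly.

Without live imaging, fix at 60, 90 and 120 minutes. A widening gap among dividing embryos suggests slower cycling.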